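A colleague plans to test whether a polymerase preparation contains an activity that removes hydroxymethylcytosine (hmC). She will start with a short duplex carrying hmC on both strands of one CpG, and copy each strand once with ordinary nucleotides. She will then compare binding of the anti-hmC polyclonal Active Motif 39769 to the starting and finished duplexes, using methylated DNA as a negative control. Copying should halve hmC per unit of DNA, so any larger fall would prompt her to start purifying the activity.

A quick reading would report hmC removal even if every hmC survived. Copying turns each hmC/hmC duplex into two hmC/C duplexes, with an unmodified cytosine opposite each original mark. On short duplexes, this polyclonal binds hmC paired with hmC or methylcytosine (mC), but barely binds hmC/C. Her signal would fall far below half through copying alone. The methylated control would remain negative throughout and would do nothing to stop a pointless purification.

The essential change is to denature the DNA fully before adding antibody. I would revise the plan as follows.

1. Purify the starting and copied DNA, removing primers and nucleotides, and measure the concentrations.
2. Prepare a reference for perfect retention by annealing each original hmC strand to an equal amount of unmodified complement and pooling the two duplexes. Keep the methylated negative control.
3. Bring all samples to 0.4 M NaOH and 10 mM EDTA, and hold them at 95°C for 10 minutes.
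4. Apply matched dilution series to positively charged nylon while the samples are alkaline, so that the strands cannot rejoin. Neutralise, fix and block the membrane before probing it.
5. Subtract background and calculate signal per unit of DNA, using only spots in the linear range.
6. Calculate retention as the copied sample's signal per unit of DNA, divided by the starting sample's, multiplied by the fold increase in DNA from copying. That factor is two for one complete round. The reference, treated the same way, should give a retention near one.

Once the strands are apart, the newly made cytosines no longer affect recognition, and her expectation of a halving is sound. If retention is reproducibly below the reference, she has a loss of hmC worth pursuing. If it matches the reference, she should attribute the fall to dilution by new DNA and drop the purification.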